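When an insertion in an operon also shuts off downstream genes (polarity), a replicating plasmid carrying only the disrupted gene can bring back a downstream protein as well. Rescue then does not show that the supplied gene is sufficient, because the downstream protein could be contributing. An empty-vector control cannot settle this, since it lacks both proteins. In practical experience, the effect can appear in every clone from independent transformations, so agreement among clones is no safeguard.

One untested explanation is that the plasmid recombines with the chromosome and restarts the operon. Another is that the supplied protein stabilises a downstream protein that the mutant still makes in traces. Measure the protein itself, because the second route could leave the mutant locus and RNA level unchanged.

If you are complementing a potentially polar insertion, run this check, which detects the problem without identifying its cause:

1. Immunoblot for a downstream protein in the wild-type, mutant, empty-vector and complemented cultures used for phenotyping. Load equally, including supernatant for secreted proteins.
2. If the protein returns with complementation, treat the rescue as confounded.
3. If it is detectable only in the wild type, yet the phenotype recovers, credit the supplied gene, provided your blots detect small amounts and other relevant downstream proteins also stay absent.

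Confounded rescue does not mean that the gene is uninvolved. Where available, test an equally polar allele that keeps the gene's relevant function. If that strain behaves normally, downstream loss alone is unlikely to explain the defect, which supports a role for your gene. This approach has been used in practice, though not compared with alternatives. Without such an allele, try deleting the downstream genes in your mutant and complementing again, since those proteins cannot then return. Rescue now shows that the gene works without them, whereas failure leaves open that both are needed.

The effect is established for one downstream protein, Cel48F, with one cipC insertion and one plasmid in Clostridium cellulolyticum. That does not show that the whole operon restarts or how often this happens elsewhere, so check other systems too.

Ordinary complementation is enough when the gene is transcribed alone, lies last in its operon, or carries a mutation that leaves downstream RNA and protein normal. Otherwise, check downstream proteins in the complemented strain itself, and if they return, get independent evidence before crediting the gene.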